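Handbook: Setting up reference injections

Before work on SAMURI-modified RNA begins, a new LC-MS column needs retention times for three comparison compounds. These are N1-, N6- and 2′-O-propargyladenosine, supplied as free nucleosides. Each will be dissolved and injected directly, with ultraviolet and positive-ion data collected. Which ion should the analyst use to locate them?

Use the usual m/z 306.12. The lighter ion at 296.13 matters in digests of gel-purified RNA that SAMURI has propargylated at adenosine N3. These compounds are free standards modified elsewhere, and they appear intact.

1. Inject a blank, so that background signals can be recognised.
2. Run each standard separately, because the three isomers share one mass.
3. Extract m/z 306.12, which corresponds to protonated propargyladenosine.
4. Match each peak to its ultraviolet signal to support the assignment, and enter its retention time in the reference table.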